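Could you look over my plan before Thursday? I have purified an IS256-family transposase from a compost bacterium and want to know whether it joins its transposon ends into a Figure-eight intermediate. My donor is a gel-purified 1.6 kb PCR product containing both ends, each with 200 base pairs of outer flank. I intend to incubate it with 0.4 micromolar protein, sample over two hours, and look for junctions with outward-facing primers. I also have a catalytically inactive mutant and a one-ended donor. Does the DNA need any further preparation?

No, you can use it as it is. Extra preparation matters when the donor is a supercoiled plasmid, because an active copy-out/paste-in transposase may make no detectable junctions on that form, even if it integrates best into supercoiled targets. Such a donor should be cut once in the backbone before the enzyme goes in. Your PCR product is already linear, with both ends and flanks intact, so supercoiling cannot be hiding activity. Run your time course with the two controls, and sequence any band of the expected size to confirm the junction.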